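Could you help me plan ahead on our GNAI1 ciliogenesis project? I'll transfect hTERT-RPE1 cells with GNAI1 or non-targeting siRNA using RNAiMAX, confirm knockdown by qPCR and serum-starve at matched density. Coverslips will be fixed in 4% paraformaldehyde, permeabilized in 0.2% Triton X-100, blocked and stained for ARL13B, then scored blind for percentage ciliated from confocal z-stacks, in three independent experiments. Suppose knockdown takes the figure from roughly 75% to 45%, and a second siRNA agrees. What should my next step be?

Your next step should be a rescue with siRNA-resistant GNAI1, untagged or internally tagged to preserve its membrane anchoring, alongside an empty-vector control. Recovery towards 75% would firmly tie the defect to GNAI1.

Two agreeing siRNAs, matched density and blind scoring already make reduced ciliation the sensible reading. Could the cilia still be there, but lacking ARL13B? About 40% of them would have to lose this normally bright marker so completely that they vanished from confocal stacks, and there is no particular reason to expect that from GNAI1 depletion. I would proceed on your reading. Co-staining the rescue coverslips for acetylated tubulin will confirm it without a separate experiment.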